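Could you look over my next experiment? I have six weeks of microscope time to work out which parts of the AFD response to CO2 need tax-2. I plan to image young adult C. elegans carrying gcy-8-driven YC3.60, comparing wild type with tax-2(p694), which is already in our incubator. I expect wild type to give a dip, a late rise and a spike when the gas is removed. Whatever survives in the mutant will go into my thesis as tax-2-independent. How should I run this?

Add the null, tax-2(ot25), because it can reverse your conclusion. The late rise grows in p694 but disappears from null recordings. The promoter allele probably leaves some function in AFD, although the null's faint signal, its strain background or gene loss in other neurons could also explain the difference.

1. Cross the same sensor into both mutants. Keep and genotype the dim progeny. The gcy-8 promoter depends on tax-2, so choosing bright worms may throw away your nulls. Bench experience suggests that p694 will be normally bright.

2. Lengthen the exposure for the null, and give each mutant wild-type controls at its own settings. Longer exposures give workable recordings, but have not been shown to recover sensitivity to a small rise.

3. Record 10–20 animals per genotype across several days, with three-minute pulses of 3% CO2 in 21% O2.

4. Calculate (Rf − R0)/R0 from the YFP/CFP ratio three times per animal, since one average can cancel the dip against the rise. For the dip, R0 covers 30–10 seconds before onset and Rf covers 10–30 seconds after. For the rise, use the final 30 seconds before onset and the final 30 seconds of CO2. For the spike, use 16–8 seconds before removal and 8–16 seconds after.

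5. If the null lacks a phase, image both mutants and wild type in shared sessions. Include wild type dimmed to the null's signal at the same exposure, for example by attenuating the excitation light. Look for that particular phase, since a visible spike, three to four times the size of the rise, does not show that you can detect the rise.

6. If dimmed wild type also loses the phase, first try a brighter sensor on a promoter independent of tax-2. If it keeps the phase, treat the difference as biological and test its source by restoring tax-2 specifically in AFD.

Start the ot25 cross now, and base your thesis claims about requirement on that strain.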